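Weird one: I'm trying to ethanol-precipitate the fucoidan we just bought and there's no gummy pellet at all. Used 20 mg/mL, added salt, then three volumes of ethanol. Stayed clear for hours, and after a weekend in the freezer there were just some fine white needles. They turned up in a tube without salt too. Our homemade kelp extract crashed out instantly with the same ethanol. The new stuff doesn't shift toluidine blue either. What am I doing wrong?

Probably nothing. I suspect the bottle contains little or no fucoidan. Staying soluble suggests small molecules, and no toluidine blue shift suggests little sulfated polymer. The needles could be mannitol, which is abundant in brown algae and crystallizes from cold ethanol.

1. Check the label and certificate for fucose, a blended extract or an oligosaccharide grade. Very small fucoidan can stay soluble, but wouldn't explain the needles. A plausible molecular weight doesn't establish identity.
2. Repeat the dye test in water without salt, with your kelp extract as the positive control.
3. Dry the needles and take a melting point. Mannitol melts around 166 to 168 °C. FTIR of the powder as received should show a strong sulfate band at 1210 to 1260 cm⁻¹ if it's fucoidan. Bands at 1000 to 1100 cm⁻¹ fit mannitol too.
4. Confirm by measuring sulfur and, after hydrolysis, fucose, glucose and mannitol.

If fucose or sulfate is missing, purification won't help. Send the supplier your results, request a refund or another lot, and check that one too. Use your kelp extract meanwhile.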